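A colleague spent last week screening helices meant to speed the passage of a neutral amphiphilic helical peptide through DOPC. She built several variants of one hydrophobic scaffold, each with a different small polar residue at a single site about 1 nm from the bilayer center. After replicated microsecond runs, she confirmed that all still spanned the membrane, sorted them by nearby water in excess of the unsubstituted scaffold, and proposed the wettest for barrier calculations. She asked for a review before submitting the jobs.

First establish whether the polar residue changes depth between designs, because that decides whether water is a fair guide. Here every variant uses one site, about 1 nm from the center, so her ranking is appropriate.

Trouble would arise if some variants placed the residue at the midplane and others nearer the surface. Central residues lower the barrier by reducing tail density without bringing water in, and a hydration ranking undervalues them. Such a series needs a count of tail beads in a thin central slab around the helix. With only residue identity changing, more water generally signals a stronger disturbance at the same place and an easier crossing.

She should keep her measure, the mean water count for the design minus that for the scaffold. A suitable region extends 2.5 nm laterally from the helix and 2.0 nm either side of the midplane, and gaps within replica error are ties. The jobs can go ahead. Experience with these proxies differs among laboratories, so she should confirm that the calculated barriers follow her order.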